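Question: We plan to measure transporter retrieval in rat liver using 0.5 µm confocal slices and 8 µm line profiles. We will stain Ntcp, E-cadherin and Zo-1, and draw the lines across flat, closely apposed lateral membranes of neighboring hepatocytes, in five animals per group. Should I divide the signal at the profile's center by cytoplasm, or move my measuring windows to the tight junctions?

Best answer: A central window in a thin slice can mislead when it holds membrane in some profiles and empty space in others, because missing the membrane then resembles losing the protein. Across bile canaliculi, the center may catch microvilli or lumen. That is probably why retrieval is better detected there by dividing junctional signal by nearby cytoplasm and omitting the middle.

That ambiguity needs a cavity, though, and your lines cross none. Closely apposed lateral membranes appear as a single band, and the center of that band is the membrane you want. Moving to the tight junctions would only take you to the edge of Ntcp's domain.

Use your first option. Center the window on the E-cadherin peak, divide its Ntcp signal by that of the adjacent cytoplasm, and compare animals.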